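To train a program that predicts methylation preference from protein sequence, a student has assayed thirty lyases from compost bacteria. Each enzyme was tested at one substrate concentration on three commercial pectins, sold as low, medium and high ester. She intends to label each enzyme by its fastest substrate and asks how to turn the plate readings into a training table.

Each reading follows v = Vmax·S/(Km + S), so it reflects Vmax/Km at low S and Vmax at high S. Because methylation often alters Km much more than Vmax, winners can tie or swap as S rises. Each bottle also brings its own chain length, potentially a stronger predictor than methylation. Her labels could thus encode both concentration and size.

She should measure length by size-exclusion chromatography, select uniformly long pectins with verified methylation around 0, 55 and 80%, and fit curves spanning 0.01–2 mg/mL. The resulting Km and Vmax/Km ratios belong in the table.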